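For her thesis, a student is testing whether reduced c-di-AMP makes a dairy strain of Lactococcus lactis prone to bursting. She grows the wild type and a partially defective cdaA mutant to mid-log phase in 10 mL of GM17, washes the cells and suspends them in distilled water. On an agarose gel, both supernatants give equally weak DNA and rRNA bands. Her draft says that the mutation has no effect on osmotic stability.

**Why is her conclusion premature?** Growth in GM17 can leave a fragile mutant fairly stable in water, making it resemble the wild type.

**What should she change?** She should use GM17 only for maintenance and starters, dilute both strains 1:100 into unsalted glucose-yeast extract broth, and repeat the shock at an OD600 of about 0.5. A fragile mutant should then give stronger bands.

**Should she add salt to keep the mutant healthy?** If it grows without salt, 0.05-0.2 M NaCl belongs only in separate rescue cultures, because salted growth reduces lysis despite washing.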